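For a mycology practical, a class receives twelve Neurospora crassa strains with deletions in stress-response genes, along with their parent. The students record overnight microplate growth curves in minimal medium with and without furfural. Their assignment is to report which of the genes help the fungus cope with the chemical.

1. Screens usually discard strains with normal optical density, which can lose real hits. Why? Such strains may still be plainly sensitive on agar.

2. What should the class do? It should grow all twelve and the parent in both formats, in triplicate, at zero, moderate and strong doses, such as 30 and 60 mM. It should compare germination, lag and colony extension separately with untreated controls.

3. Can agar alone clear a strain? No. The evidence covers few mutants, so check both formats and count reproducible sensitivity in either.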